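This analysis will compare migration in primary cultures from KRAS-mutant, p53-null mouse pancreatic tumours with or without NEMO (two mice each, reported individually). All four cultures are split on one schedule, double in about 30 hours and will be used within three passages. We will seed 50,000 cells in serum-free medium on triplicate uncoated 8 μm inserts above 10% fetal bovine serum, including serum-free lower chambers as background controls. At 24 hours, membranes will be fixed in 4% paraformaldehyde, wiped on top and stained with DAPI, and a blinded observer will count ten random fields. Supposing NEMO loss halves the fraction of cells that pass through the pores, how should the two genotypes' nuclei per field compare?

Your count responds to nuclei left on the underside at 24 hours, so it reflects how many cells crossed, whether they stayed attached and whether they divided. Division is the obvious rival, because a slower-growing culture would look less migratory even if NEMO had no effect on movement. However, a 30-hour doubling time allows at most about a 1.7-fold increase, and that factor is shared by all four cultures, so it cancels in the ratio. Serum withdrawal could stress NEMO-null cells more, but they would need to lose about half their relative numbers within a day to mimic your effect. That is unlikely with serum diffusing up from below.

DAPI also cannot distinguish tumour cells from fibroblasts, which can persist in early passages and migrate well. They would retain NEMO in both groups and tend to shrink the difference. To hide a twofold effect they would have to supply most of the crossing cells, and nothing you describe suggests that in these steadily growing, matched cultures. A look at morphology before seeding is a proportionate check. If NEMO did nothing to migration, I would expect similar counts in both genotypes, each above its serum-free background.

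You should therefore see about half as many nuclei per field in the NEMO-null cultures, for example 50 against 100, although the absolute numbers depend on the cells and field size. Show the serum-free counts alongside, and expect both NEMO-null cultures to fall below both controls if variation between mice is modest.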